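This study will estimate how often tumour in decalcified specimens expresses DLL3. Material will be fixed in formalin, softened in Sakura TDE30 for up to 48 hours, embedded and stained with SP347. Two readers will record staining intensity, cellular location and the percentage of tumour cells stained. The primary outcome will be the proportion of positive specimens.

A simple count could miss true expressers while including false ones. Prolonged TDE30 reduces genuine signal in formalin-fixed cell blocks. It can also induce membranous staining in negative cells, on the slender basis of one cell line without quantification. The relevance of either effect to bone remains open.

Specimens needing 24–48 hours will therefore go into Kristensen solution instead (8 N formic acid and 1 N sodium formate, 1:1), which preserves staining in cell blocks without detectable loss.

Before scoring, we will qualify every process used. Known negative and low-positive tissues will receive 24 hours of formalin fixation and be divided. One portion will undergo the maximum decalcification and the other none. Both will receive SP347 and a negative reagent control. Signal gained by the negative will indicate false positivity, with detection background suspected if the reagent control matches. Signal lost by the low-positive will indicate under-scoring.

Processes that alter neither control will be scored normally. For all others, membranous-only, weak and negative results will be listed as unresolved and better-preserved material sought.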